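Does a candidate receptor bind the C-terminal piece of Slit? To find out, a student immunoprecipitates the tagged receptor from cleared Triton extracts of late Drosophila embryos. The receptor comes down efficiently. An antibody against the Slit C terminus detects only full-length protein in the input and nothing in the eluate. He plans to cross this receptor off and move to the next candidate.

**Question 1. Does this experiment exclude binding to the fragment?**

It does not. The fragment was undetectable in the input, so the receptor may have had nothing to bind. Nor does its absence demonstrate degradation or lack of cleavage. Full-length Slit can dissolve well while a fragment stays in the discarded material.

**Question 2. What should he check in his existing samples?**

He should probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage, and search the C-terminal blot at both 40 and 80 kDa. Some labs see a clear 80 kDa fragment without collagenase, while others rarely see one until collagenase reveals a 40 kDa band. Nobody knows why, so he must test his own conditions. A true 80 kDa fragment should almost disappear in amontillado protease mutants.

**Question 3. If neither band appears, how can he obtain an interpretable binding test?**

He must locate the fragment first. He should dissociate about 75 embryos in 500 µL of M3 medium using about six loose Dounce strokes without twisting, calibrated to release Slit but not tubulin. After five minutes at 4,000 × g, he saves the medium for blotting, concentrating it only with a cutoff well below 40 kDa.

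He washes the cells in PBS, resuspends them in 20 µL of PBS, and adds 2 µL of 10 mg/mL type VII collagenase. A matched tube receives no enzyme. After 20 minutes at room temperature, he spins both at 4,000 × g for seven minutes and blots the supernatants and lysed pellets. He also blots a hot SDS extract of the detergent-insoluble pellet.

A digestion-dependent band supports matrix retention, provided collagenase does not produce it from soluble full-length Slit. He can repeat the immunoprecipitation once the input visibly contains the fragment, remembering that digestion might alter binding.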